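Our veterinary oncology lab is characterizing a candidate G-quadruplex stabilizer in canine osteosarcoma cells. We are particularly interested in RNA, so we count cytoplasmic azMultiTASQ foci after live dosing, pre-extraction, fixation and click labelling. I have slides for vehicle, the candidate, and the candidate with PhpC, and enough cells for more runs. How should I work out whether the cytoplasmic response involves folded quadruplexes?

Use those spare cells to repeat the experiment with a fourth arm receiving only PhpC. The cytoplasm is where this destabilizer can raise azMultiTASQ counts most, perhaps four- or fivefold. Your present slides cannot separate that increase from a weakened response to the candidate. Support for the effect is narrow, and dog cells may differ, so measure it as PhpC alone (P) over vehicle (V).

Pretreat with 20 µM PhpC for an hour, then add the lowest reliably active, subtoxic candidate dose for four hours. Stain all arms together and count at matched thresholds, scoring nuclei separately.

In every independent run, divide the candidate's mean (L) by V, and the combination's mean (PL) by P. Folding dependence is supported if L/V shows a clear increase and PL/P is smaller, even when PL exceeds L. Test log[(PL/P)/(L/V)] against zero across runs. Before trusting a negative value, confirm that PL − P is less than L − V and that spots remain distinct, since either a high baseline or saturated counting can imitate suppression.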